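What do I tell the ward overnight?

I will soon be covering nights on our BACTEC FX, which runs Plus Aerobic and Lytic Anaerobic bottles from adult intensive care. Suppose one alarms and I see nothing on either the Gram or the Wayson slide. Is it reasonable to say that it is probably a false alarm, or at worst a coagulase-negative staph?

Best answer: Probably nothing will grow, but about one such culture in eight does, and coagulase-negative staphylococci are rare among them. Around half the isolates are yeasts, almost all Candida albicans, because these stains overlook it much more often than they overlook staphylococci.

Your lab's proportions may differ, so ask for a count, by species, of what each stain catches and what escapes both. On your shift, plate the broth, put the bottle back in the instrument and tell the ward that candidemia has not been excluded.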